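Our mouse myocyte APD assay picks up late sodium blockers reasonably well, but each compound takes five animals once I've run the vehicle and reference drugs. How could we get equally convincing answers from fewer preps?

The biggest saving is probably to stop giving vehicle and reference drugs their own preps. Use each cell as its own control, and test two or three compounds per isolation against shared controls.

Record a stable baseline, then two or three cumulative concentrations for three to five minutes each, and express APD90 as a change from baseline. Interleave a couple of time-matched vehicle cells each day to measure drift. Replace the full reference curve with one concentration of one drug, such as 1 µM GS-967, and use your historical data to set pass limits. Adding it at the end of a recording also shows whether a cell that ignored the test compound could respond. Use a fresh coverslip and flush well afterward, as it carries over.

Next, enlarge the signal. If these are wild-type cells, about 3 to 10 nM ATX-II gives blockers more late current to act on. Titrate it to stable prolongation without afterdepolarizations, and confirm the best hits in a disease model, since toxin can alter apparent potency. Keep temperature within half a degree, pace at 1 Hz, and reject cells whose baseline drifts more than about 5% over two minutes. Perforated patch helps if rundown is your main noise.

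Spread each compound over three or four hearts, with two or three cells per heart, and analyze with animal as a random effect, because extra cells don't replace independent hearts. Three compounds sharing four preps would cost four animals instead of fifteen. Before switching, subsample your existing data to see how often three or four hearts give the same verdict as five.

If you can't patch enough cells in a day, a voltage dye such as FluoVolt can give dozens per isolation, once validated against your reference drug. For a long compound list, screen late current in a Nav1.5 cell line first and save myocytes for the hits.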